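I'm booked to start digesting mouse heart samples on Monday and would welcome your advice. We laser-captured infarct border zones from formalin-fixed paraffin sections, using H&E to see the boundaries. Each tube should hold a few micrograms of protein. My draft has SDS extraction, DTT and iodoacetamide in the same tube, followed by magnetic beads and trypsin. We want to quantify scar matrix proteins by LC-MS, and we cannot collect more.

Make one change before Monday: postpone reduction and alkylation until the proteins have been cleaned. With H&E tissue, your draft risks losing most of the peptide, probably through eosin interference.

Extract without either reagent, then shake with 200 µg of beads and 2.5 volumes of acetonitrile for 10 minutes. After two washes in 70% ethanol and one in acetonitrile, resuspend in ammonium bicarbonate and proceed with DTT, iodoacetamide and trypsin. Expect nearly normal recovery. Heart remains unverified, so rehearse both sequences on expendable stained and unstained sections and assay total peptide.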